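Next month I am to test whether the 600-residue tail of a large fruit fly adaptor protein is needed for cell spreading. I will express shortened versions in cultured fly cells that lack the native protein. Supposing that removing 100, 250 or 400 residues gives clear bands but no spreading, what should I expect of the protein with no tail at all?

I cannot predict it from those three, because they might all be broken in the same way. One viral protein in mammalian cells recovers some function when cut further back. How often that happens is unknown, so I should not expect it in flies, but checking is cheap. I will remove all 600 residues and compare two clones with wild type, a null and a shorter truncation, blotting each. Reproducible spreading above the null would make the tail dispensable in this assay. Until that test is done, I will leave the requirement open.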